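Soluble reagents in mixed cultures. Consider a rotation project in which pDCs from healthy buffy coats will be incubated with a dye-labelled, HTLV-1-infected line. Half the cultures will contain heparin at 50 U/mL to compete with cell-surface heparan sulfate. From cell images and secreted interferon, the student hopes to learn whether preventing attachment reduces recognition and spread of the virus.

A competitor's effect on cell-associated virus has to be measured for each outcome. Under these conditions, heparin produces more pDC–infected cell conjugates and more interferon, with no detectable change in transmission. The mechanism remains unsettled, and because the observation apparently comes from a single line, the student should confirm it in the line at hand.

The most important addition is a reporter T-cell assay, since neither images nor interferon measure spread. Run it and the interferon assay with no competitor, with several heparin doses, and with the envelope's receptor-binding domain, which inhibits both. For interferon, combine 20,000 cells of each type, sample at 20–24 hours, and make comparisons within donors. Score conjugates separately.

Next, expose pDCs to a TLR7 agonist with and without heparin. An altered response suggests a direct action on the pDCs.

Sensing counts as blocked only when interferon declines and the agonist response is maintained. Spread counts as blocked only when transmission declines. If the receptor-binding domain alone meets these conditions, use it as the project's block.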